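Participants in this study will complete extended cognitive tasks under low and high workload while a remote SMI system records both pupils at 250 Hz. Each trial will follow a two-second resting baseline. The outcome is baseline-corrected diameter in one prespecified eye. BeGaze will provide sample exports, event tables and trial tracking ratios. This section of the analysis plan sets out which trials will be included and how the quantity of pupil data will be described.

Tracking ratios will serve only for preliminary screening and will not be converted to seconds. SMI exempts blink-labeled time from loss and apparently imposes no blink duration limit, so highly rated trials can contain long stretches without a pupil.

Inclusion will rest on the analyzed eye's unprocessed samples. A valid sample will have a positive diameter and no blink label. We will divide valid samples by the sampling rate for measured seconds, then by full trial duration for coverage.

Trials containing a blink longer than 5,000 ms will be excluded, and coverage will be reviewed for cumulative loss. We will also exclude trials whose baseline has fewer than 200 valid samples or a blink exceeding 500 ms. Usable seconds will be counted after cleaning, which includes removing 100 ms on each side of blinks.

Because these thresholds have limited support, we will review them against blink and coverage distributions before comparing conditions, and inspect both eyes' traces wherever coverage and ratio disagree. Recruitment will allow for substantial attrition. We will report each rule's exclusions and the median and minimum measured and usable seconds.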